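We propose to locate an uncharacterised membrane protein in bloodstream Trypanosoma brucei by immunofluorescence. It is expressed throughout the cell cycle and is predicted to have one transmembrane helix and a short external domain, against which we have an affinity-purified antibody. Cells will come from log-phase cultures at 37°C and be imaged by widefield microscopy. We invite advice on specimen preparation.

The detail I would build the method around is that your only binding site sits low on a crowded surface. Tight packing can exclude a probe, so that an abundant molecule seems rare. Biochemists see this pattern when clumped proteins behave as if they had no lipid anchor until they are unfolded, probably because clumping encloses the lipid.

Your short domain may likewise be enclosed by variant surface glycoprotein. You could miss the surface pool and report the protein as absent or purely internal.

For GPI-PLC and ISG-70, formaldehyde at 37°C abolishes staining, apparently by turning the coat into a cross-linked mesh that survives Triton. The evidence covers only those two proteins, but I would start cold. Add five volumes of ice-cold PBS with 10 mM glucose and 40 mM sucrose, pellet and wash at 4°C, then fix in 3% paraformaldehyde at 0°C for 10 minutes. Compare this with fixation at 37°C, each with and without 0.1% Triton, using identical imaging settings and ISG-70 as a control. Staining that requires cold but no detergent would suggest a coat-shielded external site, and in that case you should fix cold throughout.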